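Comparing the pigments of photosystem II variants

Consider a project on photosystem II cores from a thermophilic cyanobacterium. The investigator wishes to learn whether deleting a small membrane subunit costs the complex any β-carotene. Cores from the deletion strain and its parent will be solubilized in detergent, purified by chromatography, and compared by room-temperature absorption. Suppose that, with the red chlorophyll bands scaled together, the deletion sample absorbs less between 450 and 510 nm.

Such a deficit does not establish an empty binding site. Carotenoids are hydrophobic and can accompany solubilized complexes, and both spectra and solvent extracts count these passengers along with integral pigment. In Synechocystis photosystem I trimers, unequal loose carotenoid can outlast ion exchange and two sucrose gradients, mimicking a mutation effect at 350–520 nm. One further gradient largely removes that signal and leaves the red difference nearly intact. Whether photosystem II behaves likewise is unsettled, so loose pigment should be treated as a possibility.

The first thing to try is an additional gentle sucrose gradient for both samples, in a buffer that keeps the cores stable. Record spectra before and afterward. Normalize each to its 550–750 nm area, multiply by its chlorophylls per monomer, and subtract parent from mutant at each stage. The red difference should stay steady, and a change there calls for a search for damage or free chlorophyll.

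The investigator should attribute a deficit that vanishes by itself to loose pigment, and pursue β-carotene loss, through pigment analysis and independent preparations, only if it persists.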